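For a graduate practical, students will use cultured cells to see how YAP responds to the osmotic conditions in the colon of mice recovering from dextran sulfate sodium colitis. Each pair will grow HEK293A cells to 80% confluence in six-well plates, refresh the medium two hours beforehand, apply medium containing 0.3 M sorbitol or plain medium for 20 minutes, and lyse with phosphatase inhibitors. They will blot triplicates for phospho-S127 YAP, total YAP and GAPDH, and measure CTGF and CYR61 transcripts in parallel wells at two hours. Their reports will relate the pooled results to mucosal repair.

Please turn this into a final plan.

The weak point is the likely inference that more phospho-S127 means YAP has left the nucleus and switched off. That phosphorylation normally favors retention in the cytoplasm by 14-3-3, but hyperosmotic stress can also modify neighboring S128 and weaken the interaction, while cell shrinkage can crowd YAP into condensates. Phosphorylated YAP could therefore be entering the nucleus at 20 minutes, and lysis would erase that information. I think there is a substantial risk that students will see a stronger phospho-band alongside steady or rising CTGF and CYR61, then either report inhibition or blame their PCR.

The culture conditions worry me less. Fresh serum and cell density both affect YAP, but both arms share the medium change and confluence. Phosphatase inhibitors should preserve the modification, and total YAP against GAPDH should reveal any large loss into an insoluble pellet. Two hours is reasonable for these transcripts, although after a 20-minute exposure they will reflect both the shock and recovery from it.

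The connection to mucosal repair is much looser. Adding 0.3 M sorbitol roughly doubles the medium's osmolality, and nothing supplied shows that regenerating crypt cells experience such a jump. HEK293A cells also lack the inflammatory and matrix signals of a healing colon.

What jump does the tissue actually see, and would a smaller one act the same way? General principles cannot supply either answer. On the limited experimental evidence available, the luminal rise during recovery is roughly 100 mOsm/kg, equivalent to 0.1 M sorbitol. Around that dose phospho-S127 can fall and target transcripts rise, while 0.3 M generally increases the phosphorylation. Keeping only the high dose thus risks reversing the lesson. Results vary between laboratories, so the class should test the direction in its own cells.

The final plan is to grow and refresh the cultures as proposed, then treat with 0, 0.05, 0.1 and 0.3 M sorbitol at equal serum content. Run the triplicate 20-minute blots and two-hour transcript measurements at each dose, normalizing to each pair's control. Fix parallel coverslips at 20 minutes to check YAP localization. Students should relate the 0.1 M condition cautiously to mucosal repair and describe 0.3 M as severe osmotic shock.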